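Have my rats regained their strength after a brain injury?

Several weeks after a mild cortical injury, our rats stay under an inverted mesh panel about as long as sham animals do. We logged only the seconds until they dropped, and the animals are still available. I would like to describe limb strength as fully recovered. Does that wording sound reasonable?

"Fully recovered" could mislabel rats that are still weak. Mesh lets an animal match sham times by staying motionless and securing itself with hind paws and tail. Film a repeat and score movement, paw hooking and tail wrapping. Then hang each rat over padding from a single rod too narrow to walk on. Record fall time, hindquarter lifting and travel, counting arrival at an end post as success. The evidence comes from one mouse line, so size the rod for rats and verify that practiced shams succeed. The rod also taxes coordination. Until then, call strength unresolved.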